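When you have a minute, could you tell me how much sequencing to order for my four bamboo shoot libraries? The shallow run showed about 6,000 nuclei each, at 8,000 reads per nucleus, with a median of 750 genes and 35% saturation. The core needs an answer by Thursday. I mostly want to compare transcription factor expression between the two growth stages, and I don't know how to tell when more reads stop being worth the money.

I would order enough to reach about 25,000 read pairs per nucleus. For 24,000 nuclei, that is 600 million in total, or roughly 410 million beyond what you have, so ask for another 100 million per library and combine the runs.

At 35% saturation, roughly two thirds of your usable reads have represented distinct molecules, so more sequencing is worthwhile. Tripling the depth should bring saturation to around 65 to 70% and give perhaps 50 to 60% more UMIs, with a smaller gain in genes. Beyond that, you mostly buy duplicates.

Before Thursday, check each library's curve of median genes against depth, which Cell Ranger includes in its summary. If it is already flattening, 20,000 reads per nucleus will do. Go toward 35,000 only if it remains steep or a whole lane costs about the same. I would stop when 50% more reads yields less than about 10% more genes.

For transcription factors, sum counts by cell type within each library and compare stages with edgeR or DESeq2, since pooling rescues sparsely detected genes. If you have two libraries per stage, replication will limit you more than depth, so put any remaining money toward a third biological replicate.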